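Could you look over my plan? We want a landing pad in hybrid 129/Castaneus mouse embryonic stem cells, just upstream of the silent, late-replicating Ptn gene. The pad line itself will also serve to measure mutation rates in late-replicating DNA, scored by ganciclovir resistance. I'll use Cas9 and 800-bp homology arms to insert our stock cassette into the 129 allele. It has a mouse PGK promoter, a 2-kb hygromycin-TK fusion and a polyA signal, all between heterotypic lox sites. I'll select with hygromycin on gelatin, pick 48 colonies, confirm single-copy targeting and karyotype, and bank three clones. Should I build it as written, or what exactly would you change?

A PGK-driven hygromycin-TK cassette was designed for selection and exchange, where it only has to stay expressed and its effect on the neighborhood hardly matters. Here it must also report on that neighborhood, so I need the locus to remain late-replicating with the cassette in place.

The targeting looks ordinary. Arms of 800 bp suffice with Cas9, strain polymorphisms distinguish the alleles, and 48 colonies should yield three good clones. Silent chromatin could lower recovery, but that would cost me colonies without misleading me.

The promoter troubles me more. Ptn is a developmentally regulated gene, and domains of that kind can switch to earlier replication when activated. I would be installing a strong constitutive transcription unit, then selecting the cells that keep it active. The polyA signal limits readthrough, but leaves the active promoter and transcription across the very sequence whose mutations I score. The 129 allele could therefore replicate earlier while passing both copy-number and karyotype checks, and all three clones could share the artifact. Continuous transcription also brings transcription-coupled repair, which silent DNA would lack.

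I cannot simply delete the promoter, because ganciclovir selection needs TK. But TK is only needed during selection, and mutations can accumulate while it is off. Inducible expression separates those periods and still supports cassette exchange. Failed induction would mimic mutation, as would PGK silencing, so resistance needs sequence confirmation. The untouched Castaneus allele provides an internal timing reference.

I would replace PGK with a tight doxycycline-inducible promoter, supply rtTA from Rosa26, and induce only for selection, accumulating mutations uninduced. I consider earlier replication with PGK a substantial risk, though unproven for this insertion. Before banking, confirm that the uninduced 129 allele still replicates late against the Castaneus allele, and count resistant colonies as mutants only after sequencing TK.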